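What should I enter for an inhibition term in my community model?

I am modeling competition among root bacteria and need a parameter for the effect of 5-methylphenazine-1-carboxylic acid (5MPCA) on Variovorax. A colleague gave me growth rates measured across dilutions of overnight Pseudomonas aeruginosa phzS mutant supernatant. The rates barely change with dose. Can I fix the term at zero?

These curves come from assuming that blocking PhzS fills the medium with 5MPCA. It may leave almost none, so a flat response cannot justify zero. Outcomes vary by lab, so have the supernatant checked by LC-MS (positive mode, m/z 239.0815).

If it is lacking, remeasure using verified filtrate from E. coli expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, grown overnight at 30 °C with plasmid selection that Variovorax tolerates. Add 5 mM dithiothreitol at assay time for greater activity, treating empty-vector controls identically. Fit your term to that comparison, noting that it includes 5MPCA's derivatives.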